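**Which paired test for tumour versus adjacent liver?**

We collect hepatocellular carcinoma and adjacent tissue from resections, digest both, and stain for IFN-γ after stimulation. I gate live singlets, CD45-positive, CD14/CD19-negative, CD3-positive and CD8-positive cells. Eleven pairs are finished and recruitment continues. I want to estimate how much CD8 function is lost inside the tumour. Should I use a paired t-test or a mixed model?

**Best answer**

Either can handle the pairing, but fix your gate first. Genuine CD8 T cells in liver can carry CD14, apparently acquired from myeloid cells, and they tend to be strong cytokine producers. They can be severalfold more common in the tumour, so discarding them could create or exaggerate your functional deficit.

For the next pairs, do the following.

1. Move CD14 to its own channel with little spillover spread. Dump CD19, optionally with CD66b. Do not substitute HLA-DR, CD36, TLR2 or TLR4, which these T cells also carry.
2. Block Fc receptors and preferably use an Fc-silenced recombinant CD14 antibody.
3. Gate lymphocyte scatter, strict singlets, live, CD45-positive, dump-negative, CD3-positive and CD8-positive events. Keep CD56-positive cells, and exclude CD4 if you have room. Scatter and CD3 remove the monocytes.
4. Now display CD14 against a fluorescence-minus-one control. Measure the positive fraction, f, on fresh cells, because culture with myeloid cells can raise it.
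5. Check for doublets. Positive events should match other CD8 cells in size, CD45 and T-cell receptor staining, and be scarce in paired blood. Image them if possible.
6. Report the total and both subsets, including unstimulated values, since background subtraction hides constitutive production.

If p and q are the IFN-γ-positive proportions with and without CD14, the total response is fp + (1 − f)q. Your current gate returns q, falling short by f(p − q). That error can differ between a patient's two tissues, so pairing will not cancel it.

Run your paired comparison on the totals. Keep the first eleven pairs separate unless you can restain them, because a shared channel cannot cleanly distinguish CD14 from CD19.

Labs disagree about how common these cells are, and your loss may be small. Check f in both tissues, recording donor age, dissociation method and freezing.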